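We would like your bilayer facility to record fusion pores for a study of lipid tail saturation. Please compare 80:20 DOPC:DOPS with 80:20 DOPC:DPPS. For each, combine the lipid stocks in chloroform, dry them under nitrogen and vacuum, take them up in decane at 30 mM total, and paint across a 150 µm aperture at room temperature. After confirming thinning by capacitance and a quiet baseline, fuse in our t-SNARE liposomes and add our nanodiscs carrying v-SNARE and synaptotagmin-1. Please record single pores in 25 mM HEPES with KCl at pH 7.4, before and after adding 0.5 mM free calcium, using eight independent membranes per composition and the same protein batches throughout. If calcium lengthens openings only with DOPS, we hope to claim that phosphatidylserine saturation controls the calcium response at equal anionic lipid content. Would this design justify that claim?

Using the same protein batches removes one major source of variation, and recording before and after calcium gives each membrane its own reference. Eight independent membranes can support a clear difference, provided you treat membranes as the replicates. Residual decane can affect pore behaviour, and your liposomes contribute some lipid, but both groups share those features, so they worry me less than the phrase "equal anionic lipid content."

You know the ratio going into the vial, but what reaches the bilayer? Painting relies on lipids staying dispersed in decane and supplying the film as it thins. DOPC and DOPS have fluid chains at room temperature and are well suited to this. DPPS has saturated chains and a strongly interacting headgroup, and its hydrated bilayers melt only above 50°C. You are asking 6 mM of it to remain dispersed in an alkane at room temperature. DOPC may help carry it, but some could precipitate or remain in the thick rim around the aperture.

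The resulting membrane could be mostly DOPC. It would thin normally, show a good capacitance and give a quiet baseline, so it would pass both of our checks. Synaptotagmin-1, however, needs anionic lipid for strong calcium-dependent membrane binding. With too little PS, calcium could fail to lengthen openings in all eight membranes. You would get exactly your hoped-for result through a difference in PS amount. Even DPPS that entered the film could gather into ordered domains, leaving the pores in surroundings poor in PS.

I cannot tell how much would be lost, but this is plausible enough that the design would not justify your claim. Before using your proteins, I would have us compare the surface charge of protein-free painted membranes through nonactin conductance, with pure DOPC and DOPS mixtures as standards. If the two compositions match, we can record the pores and attribute a difference to saturation, including its possible effect on domain formation. If they do not, the DPPS preparation must change before the comparison is worth running.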